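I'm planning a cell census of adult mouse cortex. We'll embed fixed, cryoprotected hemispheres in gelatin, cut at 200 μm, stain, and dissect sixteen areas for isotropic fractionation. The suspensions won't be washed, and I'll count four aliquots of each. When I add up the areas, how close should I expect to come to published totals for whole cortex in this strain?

Your total will be rebuilt from a great many separately handled pieces. Whenever a sample is divided that finely, each piece can leave a trace behind, and traces too small to see can add up, because they all subtract.

Here the pieces are slivers of cortex, and you should expect a sum about 25-30% below an intact count. The size is known from experience, and the explanation is less certain. Nuclei cut by the blade account for only a few percent, so the rest probably goes in trimming and transfers. Omitting washes won't prevent it, and your aliquots can agree perfectly while your mice appear short of cells.

Leave one hemisphere of each mouse unsectioned, dissect its cortex whole, and count it, using the same outer boundaries and treatment of white matter on both sides. Divide that total by the sum of your sixteen areas, and multiply each area by the result before averaging across mice. The factor should be near 1.4. Report it with the raw counts, and use the intact totals for your comparison with the literature.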